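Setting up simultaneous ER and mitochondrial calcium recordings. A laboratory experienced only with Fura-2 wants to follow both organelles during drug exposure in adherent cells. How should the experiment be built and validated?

I would co-express two genetically encoded sensors: red R-CEPIA1er for the ER and green mitochondrial GCaMP6f. Their affinities suit the two compartments, and they target much more cleanly than dyes such as Rhod-2.

Your Fura-2 microscope will probably do, provided it can excite near 480 and 560 nm and has GFP and mCherry filters. Plate on glass, transfect about 0.5 µg of each plasmid per 35 mm dish, and image moderately bright cells 24 to 48 hours later with a 40x oil objective. Use HEPES-buffered saline with glucose and 1 to 2 mM calcium at a steady temperature. Alternate channels every one to two seconds for agonists, or every ten seconds for slow drugs. Record a two-minute baseline and report background-subtracted F/F0 for each cell.

Validate in this order:

- Confirm targeting with organelle markers, and check bleed-through in cells expressing each sensor alone.
- Apply 100 µM ATP or histamine, depending on your cells' receptors. The ER signal should fall as the mitochondrial signal rises.
- Empty the ER with 1 µM thapsigargin, and separately confirm that MCU knockdown suppresses the mitochondrial agonist response.
- Run vehicle for the full duration to measure drift, and drug on untransfected cells to detect its own fluorescence.
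- Finish with 5 µM ionomycin in EGTA, then high calcium, to estimate each sensor's range.

The main adjustment from Fura-2 is that these signals are not ratiometric, so focus drift and shape changes can look like calcium. They are also pH sensitive, so check key drug effects with mito-SypHer in sister dishes. Collect at least three independent days and treat those as your replicates.

For resting levels or treatments lasting hours, ratiometric D4ER and 4mtD3cpv in parallel dishes are better. However, a sensor such as 4mtD3cpv can pass the ATP test yet miss the small rise from a slow ER leak. If your drug slowly lowers ER calcium and mitochondria look flat, try the more sensitive mito-R-GECO1, paired with green G-CEPIA1er. If transfection is poor, use lentivirus, and if mitochondrial peaks saturate, try a lower-affinity sensor such as CEPIA4mt.

Give thapsigargin and ionomycin their own tubing, because they stick to plastic and can deplete the next dish's stores.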